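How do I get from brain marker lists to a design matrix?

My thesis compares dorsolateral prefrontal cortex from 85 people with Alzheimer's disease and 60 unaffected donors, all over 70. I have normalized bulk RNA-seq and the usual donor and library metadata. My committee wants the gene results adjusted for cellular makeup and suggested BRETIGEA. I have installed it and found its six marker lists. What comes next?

Genes that report the same cell type's abundance should rise and fall together across brains. Marker scoring relies on this, but returns numbers whether or not it holds, so don't automatically use all six lists.

In older cortex, the oligodendrocyte progenitor (OPC) list hardly moves together. Expect correlations near 0.1, while the rest reach roughly 0.4–0.8. Your starting set should be neurons, astrocytes, microglia, oligodendrocytes and endothelial cells.

To verify it, build a Pearson correlation matrix for each type's leading 100 markers and take the off-diagonal median. Next, sample 50 of its leading 500 markers (25 of 250 for OPCs) and estimate abundance. Do that 100 times and correlate the resulting estimates. Discard types that do badly on both counts, using judgment because no threshold has been validated. Don't substitute a plot of each score against its own markers, since the score was built from them.

Then put the retained SVD scores in your design with diagnosis, batch, RIN, age and sex, using expression from which no covariates have been regressed.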